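A detector cannot tell whether a change in light comes from the target or from the material around it. I've just read two examples.

When a mouse starts running, calcium imaging through its cleared skull can show a quick brightening unrelated to calcium. Blood absorbs light, and possibly the overlying vessels constrict. Mice carrying a calcium-insensitive fluorescent protein reveal the false activation.

In gels of silk and tissue matrix, rising fluorescence reports crosslinking. However, the matrix itself dims once the reagents go in, possibly through oxidation, so crosslinking reads low. In both cases, the background shifts after the baseline has been taken.

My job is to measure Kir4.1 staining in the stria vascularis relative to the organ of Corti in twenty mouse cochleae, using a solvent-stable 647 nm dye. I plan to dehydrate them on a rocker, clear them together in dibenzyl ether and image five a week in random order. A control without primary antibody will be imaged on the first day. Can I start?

One early blank would be serving a month of readings, and any later drift would be scored as protein. That control is my resting baseline, the solvent wait is my run or reagent addition, and the stria is the changing material.

The direction is a fact about cochleae. After one to two weeks in dibenzyl ether, the stria develops nonspecific fluorescence at 647 and especially 790 nm, sometimes exceeding real staining. Nobody knows why. My later ratios would be inflated, and random order would only distribute the error.

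So I can't start yet. I'll stagger staining and clearing in fours or fives, dehydrate about three days before each session and image within a week, with a control in every batch. I'll also replace the rocker with occasional inversion, to keep the organ of Corti intact.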